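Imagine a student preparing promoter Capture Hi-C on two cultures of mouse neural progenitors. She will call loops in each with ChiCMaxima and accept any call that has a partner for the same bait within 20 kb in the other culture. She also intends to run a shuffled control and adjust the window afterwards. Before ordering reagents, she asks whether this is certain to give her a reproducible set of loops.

Her plan is right, but it carries no guarantee. Peaks often come back on nearby fragments, so insisting on identical ones would throw away support and leave her below ten percent agreement. With her caller, a twenty-kilobase allowance raises agreement. It also raises enrichment for regulatory marks, which is indirect evidence of accuracy.

Now, how much does she get back? Half her calls or more may still have no partner. Other callers will still agree more, although that needn't make their loops better. And her window won't tell apart two enhancers a few kilobases from each other.

Laboratories don't all see the same result, which is why her control matters most. Her shuffle must keep the number of calls at each bait and the spread of distances from baits. She then takes the calls that failed to match exactly and asks what fraction finds a partner at 2.5 and at twenty kilobases. If real and shuffled fractions look alike, she keeps exact matches. If the real fraction wins clearly, she takes the smallest window delivering most of that gain and reports both kinds of agreement.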